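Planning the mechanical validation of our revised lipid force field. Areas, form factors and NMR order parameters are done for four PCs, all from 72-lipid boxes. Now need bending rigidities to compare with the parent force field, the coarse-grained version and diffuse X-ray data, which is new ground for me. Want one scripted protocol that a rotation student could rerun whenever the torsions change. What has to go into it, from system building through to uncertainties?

Build the protocol around lipid director spectra (the Watson and Brown method), with height spectra as a cross-check. Your 72-lipid boxes have too few long-wavelength modes, so tile them 3 by 3 to give 648 lipids, with 40 to 50 waters each. Match the X-ray temperatures, keeping every lipid fluid, and use each force field's intended cutoffs.

Equilibrate for 100 ns with fresh velocities, semi-isotropic coupling and zero tension, checking that the area matches your small boxes. Then run three replicas of 0.5 to 1 µs, saving every 50 to 100 ps. Use the same size for the coarse-grained model, plus a one-off patch of several thousand lipids to confirm that height and director estimates agree.

If your height cross-check uses correlations between leaflets, size that box for each force field. Leaflets undulate together only below a decoupling wavevector, which can be lower in all-atom models, so a box validated in MARTINI may leave too few modes. For CHARMM36 DPPC, allow about 1,800 lipids and longer runs. Your lipids may differ, so fit that wavevector alongside the bending and tilt moduli, keeping at least four distinct q values safely below it.

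The director analysis should make molecules whole, centre the bilayer, assign leaflets and grid head-to-tail directors at about 1 nm. Fourier transform half the difference between leaflets and fit the area-normalised longitudinal spectrum to kT/(κq²). Start with q below about 1 nm⁻¹ and have the script flag a missing plateau in q²S(q). Read box dimensions from the trajectory, and map atomistic frames onto the coarse-grained beads so that director definitions match.

For uncertainties, bootstrap blocks at least five times the slowest mode's correlation time and compare with the scatter between replicas. Aim for about 5%, reporting sensitivity to grid, fit range and director definition separately. Real-space splay analysis of the small boxes is useful for screening torsion changes, but rerun the full protocol for release candidates.

Record whether each X-ray value was fitted with tilt, since including it raises κ by tens of percent, and prefer those that were. The revised-versus-parent difference will be your firmest result, because much of the method bias cancels.

Give the student one version-controlled configuration file, pinned software and a single command that produces the plots and moduli. Include a synthetic dataset with known κ and a stored parent trajectory as tests, so a normalisation bug can't pass for a torsion effect.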